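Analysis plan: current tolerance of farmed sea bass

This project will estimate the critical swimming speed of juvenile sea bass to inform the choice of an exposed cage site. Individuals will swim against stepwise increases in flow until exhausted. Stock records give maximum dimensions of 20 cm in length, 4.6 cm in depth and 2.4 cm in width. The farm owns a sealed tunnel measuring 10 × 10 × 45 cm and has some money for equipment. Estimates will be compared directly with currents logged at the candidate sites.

Because the decision requires absolute speeds, primary measurements will be made at about 2% blockage, defined as fish cross-section divided by tunnel cross-section.

The largest fish has an area of A = π × 4.6 × 2.4 / 4 = 8.7 cm². The required side is √(A/0.02), which rounds up to 21 cm. Screens will be at least four body lengths, or 80 cm, apart.

The existing tunnel gives nearly 9% blockage. Although conventionally acceptable, this could understate performance by a fifth to a quarter, probably through faster local flow and altered tail movement. We will not rely on the solid-blocking correction, which can leave around four fifths of that shortfall in place.

If the pump cannot supply the larger section, we will use a 14 cm side to remain below 5%. This fallback is a precaution drawn from juveniles of another species and is not known to be unbiased. We will therefore check it against a borrowed section near 2%, with size-matched bass, separate calibrations, and identical increments and fatigue criteria. Agreement with the farm's tunnel will not count as validation, since two cramped sections can read equally low.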